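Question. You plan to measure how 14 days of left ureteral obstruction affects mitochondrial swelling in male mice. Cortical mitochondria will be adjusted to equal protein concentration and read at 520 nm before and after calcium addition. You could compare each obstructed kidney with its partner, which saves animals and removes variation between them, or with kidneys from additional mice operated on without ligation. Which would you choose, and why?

Model answer. A damaged kidney may yield less material, but matching protein concentrations prevents a smaller yield from simply giving a thinner suspension.

The larger issue is that one option takes its control from within reach of the treatment. Whatever happens to both sample and control drops out when they are compared. Yeast researchers meet this when they map a protein on DNA by attaching a cutting enzyme and dividing by the signal from free enzyme. A mutation can raise that control signal, so binding that persists appears lost.

Here the control moves downward. The partner kidney carries extra filtration and receives the same circulating signals, and by day 14 its mitochondria can also have markedly low starting absorbance, suggesting swelling. Two similar traces could be read as little injury when both kidneys are affected, and more pairs would not remove the bias.

I would therefore choose the sham-operated mice, matched for time since surgery. I would prepare sham, contralateral and obstructed kidneys together and give confidence intervals for all three differences, retaining the pairing within animals. I would report absolute absorbance beside the calcium response, (initial − final)/initial, because already swollen mitochondria may respond little. The effect of obstruction is the difference from sham.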